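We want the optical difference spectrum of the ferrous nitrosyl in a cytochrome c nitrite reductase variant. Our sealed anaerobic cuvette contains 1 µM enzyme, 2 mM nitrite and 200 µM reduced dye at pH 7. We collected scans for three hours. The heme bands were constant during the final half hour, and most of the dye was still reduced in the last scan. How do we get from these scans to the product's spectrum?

Start from the balance between formation and loss. Let f be the fraction of sites carrying NO, k_f the effective rate constant for formation from nitrite, and k_off and k_on the constants for NO release and rebinding. A simple two-state model gives

df/dt = (k_f + k_on[NO])(1 − f) − k_off f.

At the plateau,

f = (k_f + k_on[NO]) / (k_f + k_on[NO] + k_off).

In concentrated samples with only a couple of reducing equivalents, turnover exhausts the dye, k_f collapses and occupancy falls. That is when an excess of NO donor helps, by raising k_on[NO].

Your cuvette began with 200 equivalents and ended with most of them unspent. Thus k_f is sustained, and sites that lose NO are regenerated. The constant heme bands also show that slow formation has finished. No donor is needed.

Proceed in the ordinary way. Remove the reduced and oxidized dye contributions using reference spectra, average the plateau scans and subtract the starting enzyme spectrum. A gain at 375–380 nm with a loss near 410 nm points to a five-coordinate nitrosyl.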